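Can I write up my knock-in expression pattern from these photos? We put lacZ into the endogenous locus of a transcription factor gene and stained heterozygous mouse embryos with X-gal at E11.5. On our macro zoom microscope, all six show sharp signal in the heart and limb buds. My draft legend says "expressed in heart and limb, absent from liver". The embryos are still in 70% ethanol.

Your pictures show blue precipitate against each organ's natural colour. At this age the liver is full of blood and directly below the heart, which is probably why its staining can escape notice in apparently clear specimens. A knock-in shares that anatomy with enhancer reporters, although nobody knows how common the error is.

Section before writing "absent":

1. Tell histology to use no xylene, as it can wash out the stain. Run 80%, 95% and three 100% ethanol baths, then paraffin:alcohol at 50:50, 80:20, 90:10 and 100:0, all for 20 minutes each.
2. Cut through heart and liver at 5 µm, ideally keeping dewaxing and mounting xylene-free.
3. Find blue in bright field without counterstain, then identify cells with haematoxylin and eosin. Remember the erythroblasts in the sinusoids.
4. Accept signal inside liver cells on two or more sections, compared with a wild-type embryo. Trust a negative only if cardiac stain survived.
5. Replicate across embryos, giving positive/scorable counts and the method.

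Meanwhile, write "not detected in whole mount". Your heart and limb observations stand.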